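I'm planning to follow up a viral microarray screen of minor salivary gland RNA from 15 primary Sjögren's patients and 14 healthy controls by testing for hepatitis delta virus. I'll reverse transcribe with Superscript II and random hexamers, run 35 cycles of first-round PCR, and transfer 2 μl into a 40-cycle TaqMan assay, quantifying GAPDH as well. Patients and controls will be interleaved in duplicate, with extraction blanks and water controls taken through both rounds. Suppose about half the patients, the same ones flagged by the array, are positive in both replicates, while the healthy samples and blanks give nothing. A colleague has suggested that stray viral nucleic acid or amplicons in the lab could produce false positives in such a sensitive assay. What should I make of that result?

I picture a stray amplicon landing in a tube during extraction, or when the first-round products are opened for transfer. It survives the waits easily, and so many cycles could certainly make it detectable. But it cannot tell whose tube it has entered. With samples interleaved, it should also reach healthy samples and blanks, and often only one duplicate. To explain my result, it would have to hit seven or eight patients twice, choose those already flagged by the array, and miss every control. That is very unlikely.

A molecule that entered the patient specimens before either assay could produce that agreement. However, this needs a source of delta virus material confined to those specimens, and nothing here suggests one.

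A genuine viral RNA, meanwhile, is folded into a tightly paired rod that can resist priming. That would lose positives, and GAPDH would not reveal it, but it would not create them.

I would read the result as real hepatitis delta virus RNA in the glands of about half these patients, confirming the array. Sequencing the products and testing hepatitis B markers are sensible next steps. The result does not yet show replication in the gland or that the virus causes Sjögren's.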